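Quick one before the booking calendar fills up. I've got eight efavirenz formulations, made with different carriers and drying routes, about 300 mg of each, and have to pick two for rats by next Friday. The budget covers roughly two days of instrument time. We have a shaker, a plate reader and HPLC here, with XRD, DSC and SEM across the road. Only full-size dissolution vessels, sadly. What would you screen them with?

I'd use a small-scale, non-sink dissolution test on the shaker, backed by XRD. Efavirenz is solubility limited, so you want the two that keep the most drug dissolved for longest. Skip the full-size vessels.

On day one, add powder equivalent to 5 mg of drug to 5 mL of FaSSIF at 37 °C, in duplicate, with crystalline efavirenz as the control. Take 0.3 mL at 10, 30, 60, 120 and 240 minutes, spin hard, and immediately dilute the supernatant in acetonitrile. Run HPLC overnight at about 247 nm. The plate reader is quicker if you have UV plates and carrier blanks show little interference. Without FaSSIF, use pH 6.8 buffer with about 0.1% SLS.

On day two, run XRD on all eight and recover the powder. Use DSC and an HPLC content assay on the best three or four, and leave out SEM.

Rank by area under the concentration curve, breaking ties on lower crystallinity and higher drug loading. High solubility and low crystallinity don't guarantee fast release, since the carrier and drying route also matter. Their effect varies between formulations, so check the early samples. If the leaders are close, take two different carriers into rats.

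Set aside the dosing material first. Six 250 g rats at 10 mg/kg need 75 mg of a 20% formulation, so reserve about 150 mg, and suspend it just before dosing to limit crystallisation.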